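A marker earns its reputation in a few settings, and may select other things outside them.

The G42 mouse line labels fast-spiking inhibitory neurons in neocortex. In piriform cortex it labels a slower-firing population, so recording more labelled cells there only describes the wrong neurons more precisely.

Similarly, LysM-EGFP brightness distinguishes two immune cell types, neutrophils and monocytes, in healthy mice. In a spleen with established Listeria infection their brightness overlaps, and adding animals cannot rescue the old cutoff. Both errors survive replication.

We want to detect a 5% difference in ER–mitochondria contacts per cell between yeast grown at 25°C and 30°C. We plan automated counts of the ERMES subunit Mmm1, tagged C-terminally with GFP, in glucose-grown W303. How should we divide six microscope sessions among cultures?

The design lets one label define the thing counted, so anything else labelled becomes a bias that averaging won't remove.

- The green spot matches the glowing neuron or bright immune cell.
- The true contact matches the intended cell type.
- A mitochondrial label matches an independent identifying stain.

Extra spots would inflate counts, and could create or hide a difference if their frequency varies with temperature.

Tagged Mmm1 gives foci without mitochondria or ERMES partners in about 25% of cells, for no known reason. One each would raise a mean of 5.5 by about 5%, which looks normal but equals the effect sought. First build an Mdm12- or Mdm34-tagged strain with a matrix marker. Use one session to estimate variation in mitochondria-associated counts, then image independent cultures from both temperatures in each remaining session.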